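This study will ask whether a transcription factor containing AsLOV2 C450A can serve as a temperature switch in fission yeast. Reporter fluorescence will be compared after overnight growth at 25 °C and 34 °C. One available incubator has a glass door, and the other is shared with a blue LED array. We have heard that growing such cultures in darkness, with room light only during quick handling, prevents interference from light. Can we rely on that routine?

Without shielding, light could be confounded with temperature. The mutation alone is no guarantee: AraC with a C450A insert switches off in *E. coli* under 16 hours of continuous blue light at about 6 W/m². Warming from 37 °C to 41 °C also turns that hybrid off, so its reporter cannot tell the two stimuli apart. Our yeast protein may or may not share the light response.

Dark incubation is a practical precaution that removes the long exposure. Its advantage over everyday room lighting is less clear, and cultures behind the glass door might do equally well uncovered. We also expect C450A to protect against a few minutes of light at the bench, although we are taking that on trust for now.

We will proceed as follows:

1. We will grow replicate cultures of the hybrid and the insert-free factor at both temperatures, in foil-covered vessels with equal aeration. The insert-free strain will show how temperature affects expression generally.
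2. We will verify the temperature in a matching vessel of medium at each position, particularly near the array.
3. We will uncover samples just before reading them, keeping handling short and equal across groups.
4. We will normalize blank-corrected fluorescence to cell density and calculate the 34 °C to 25 °C ratio for each strain.
5. Before using any uncovered culture or calling the hybrid light-insensitive, we will expose both strains to the actual lighting for the whole incubation, beside covered duplicates at the same temperature. A change in the hybrid alone will rule out that use, and only an unchanged hybrid will permit it.

We will adopt the dark routine for the primary analysis, and call the hybrid a temperature switch if its covered cultures respond clearly more than those of the insert-free strain.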